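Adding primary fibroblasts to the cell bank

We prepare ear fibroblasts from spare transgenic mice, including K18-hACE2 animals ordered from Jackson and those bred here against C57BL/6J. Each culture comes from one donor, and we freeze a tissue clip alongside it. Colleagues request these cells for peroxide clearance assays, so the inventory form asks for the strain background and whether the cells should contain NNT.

Determine each donor's Nnt genotype before completing either field.

1. Test the clip by PCR for both alleles, even for purchased mice. K18-hACE2 has mixed ancestry, so an entire shipment may carry intact Nnt.
2. Include home-bred donors unless both parents are verified homozygotes, because carriers can remain after repeated backcrossing.
3. Enter "NNT absent" only for homozygous deletion, since one intact copy supplies full-length protein. Mark untested cultures "unknown".
4. Keep genotype and provenance in separate columns, because an intact allele excludes pure C57BL/6J but the deletion cannot prove it.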